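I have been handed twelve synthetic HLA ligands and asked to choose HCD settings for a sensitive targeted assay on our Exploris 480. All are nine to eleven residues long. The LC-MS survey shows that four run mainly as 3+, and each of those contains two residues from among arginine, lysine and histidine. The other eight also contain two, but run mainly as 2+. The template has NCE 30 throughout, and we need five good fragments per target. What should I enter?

The first thing is to compare each charge with the Arg, Lys and His count, leaving out the N-terminal amine. My four 3+ ions exceed their count, so I will pencil in 16 for them and 26 to 30 for the rest. A proton with no basic side chain to hold it likely makes the backbone easy to break.

Nearly halving the default feels drastic, and I am tempted by 22 to secure five fragments. But five can be plentiful in the mid-teens, and pushing until the precursor disappears can destroy the longest ones.

To settle the values, I will infuse mixtures with no shared isolation windows and step each charge state from 4 to 42 by twos, with five scans per setting in random order. I will average replicates, keep fragments of at least three residues, drop precursor-derived ions, and maximize the absolute intensity of the fifth-ranked fragment. I want to see a decline on either side. The four go first, though the other eight may also gain.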